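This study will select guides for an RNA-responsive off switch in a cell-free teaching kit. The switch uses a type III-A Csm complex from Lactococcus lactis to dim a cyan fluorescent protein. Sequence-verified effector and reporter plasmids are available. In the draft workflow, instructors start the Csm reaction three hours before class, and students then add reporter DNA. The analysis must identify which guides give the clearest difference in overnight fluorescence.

The three-hour gap before reporter addition could conceal every useful guide. Such a lead benefits Cascade, yet it can eliminate visible Csm repression. Guides will therefore be ranked in reactions that receive all plasmids simultaneously.

**Candidates.** We will include several sites early in the transcript, because late sites may not reveal an active complex. Sites with flanks complementary to the crRNA tag will be excluded. Each run will contain nontargeting, template-strand and mix-only controls.

**Outcome.** Reading will begin at mixing and last 16 hours at 29°C. Relative expression will be the endpoint value of (candidate − mix only)/(nontargeting − mix only). Conditions will be compared by Welch's t-test over three independent experiments. The template-strand control should remain close to one.

**Decisions.** Evidence on timing and target position is sparse and may not transfer to this complex. We will therefore test the best guide under both the simultaneous and classroom schedules, normalizing each to its own nontargeting control. The kit will keep the advance incubation only if repression survives it. If no candidate works, we will try further early sites.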